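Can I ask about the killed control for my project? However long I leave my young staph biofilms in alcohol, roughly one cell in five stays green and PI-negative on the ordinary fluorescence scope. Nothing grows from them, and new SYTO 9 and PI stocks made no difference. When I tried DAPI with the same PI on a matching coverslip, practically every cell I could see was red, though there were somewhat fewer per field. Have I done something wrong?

Probably not. With no growth, your control is very likely dead. There are three explanations worth separating.

1. Most likely, some cells have lost their nucleic acids, so DAPI and PI miss them, hence your lower count. SYTO 9 can still stain their rims, which your scope blurs into green dots. This doesn't happen in every setup, so check yours.
2. SYTO 9 may be outcompeting or outshining PI in some dead cells. Try 0.5, 1 and 2 µM SYTO 9 with about 30 µM PI for 15 minutes in the dark, and inspect the red channel separately.
3. Wash-off or ordinary variation between coverslips could explain the lower count, so match the rinses and keep the samples submerged.

Photograph one killed field after adding DAPI, then PI, then SYTO 9, without moving it, and count against phase contrast or brightfield. Cells that fluoresce only at the last step are probably empty and count as damaged. Structured illumination microscopy should show them as rings. If red cells turn green, you have shown dye competition. If DAPI-positive cells never turn red, they are excluding PI, and I'd try a heat-killed control instead, using 70 °C for 30 minutes.

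Check any new dye ratio on untreated biofilm too. If none separates live from killed cleanly, use DAPI with PI, backed by colony counts, and take totals from phase contrast or brightfield to include empty cells.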